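A target that a reagent cannot easily reach seems scarcer than it is. Antibodies applied to intact T cells detect only the surface pool of the receptor TIM-3. Older cultures keep much of it inside, so they can appear to have less while actually having more.

Likewise, sugar analysis relies on acid dissolving cellulose. Some coarse, clumped powders resist the customary hour of soaking, probably because their interiors admit acid slowly, and so they yield less glucose than they contain.

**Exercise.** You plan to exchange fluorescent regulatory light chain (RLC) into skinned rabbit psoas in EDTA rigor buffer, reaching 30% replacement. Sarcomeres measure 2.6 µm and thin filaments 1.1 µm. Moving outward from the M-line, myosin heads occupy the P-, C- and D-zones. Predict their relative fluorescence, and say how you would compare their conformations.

**Solution.** The zones are unequally enclosed, and enclosure tends to reduce uptake from solution. RLC takes the role of antibody or acid, while interdigitated filaments take that of the membrane or clump. Overlap starts 1.3 − 1.1 = 0.2 µm from the M-line, so much of the P-zone is open, and the C- and D-zones could falsely appear short of myosin.

Predict the strongest fluorescence in the P-zone. Exchange in rigor can favor sites outside overlap, and although cross-bridge strain might loosen RLC, accessibility apparently dominates. Because laboratories report differing patterns, confirm yours.

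Cells can be permeabilized and powders milled, but this lattice must stay intact. Instead, measure the point spread function and compare blurred fits with uniform and independent zonal densities. Obtain conformation from the intensity-normalized order parameter P2, using four polarization combinations, and verify that it changes little between the two fits.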